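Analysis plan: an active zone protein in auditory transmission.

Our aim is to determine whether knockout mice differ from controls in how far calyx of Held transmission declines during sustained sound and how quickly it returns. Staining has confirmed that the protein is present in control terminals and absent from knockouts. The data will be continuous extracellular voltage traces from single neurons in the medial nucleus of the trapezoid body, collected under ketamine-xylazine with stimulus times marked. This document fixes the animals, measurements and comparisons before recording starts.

**Rationale.** Pre-sound strength is not necessarily rested strength. With a fraction f depleted per spike and a recovery time constant τ, the expected ratio of evoked to baseline strength is approximately (1 + fτ × resting rate)/(1 + fτ × driven rate). High resting rates move both genotypes toward one, so a simple average over all neurons could miss a real effect.

**Animals.** Littermates will be bred on pure C57BL/6J, studied between days 30 and 60, and screened by auditory brainstem response. Despite their more durable hearing, 129S2 × C57BL/6J hybrids are unsuitable here, because they have around twice the resting activity and scarcely depress with sound.

**Sample size.** Every neuron's resting rate will be measured. The power calculation will count only those below 20 Hz, and the recording target will be two to three times that number.

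**Stimuli.** Each 4 s sweep will hold two 400 ms broadband bursts at 80 dB SPL, separated by 40–1280 ms. We anticipate steady firing near 150 Hz.

**Outcomes.** Because the spike overlaps the EPSP peak, we will quantify the EPSP's fastest rate of rise. The depression ratio is its mean during the first burst's closing 50 ms divided by its mean before sound. Recovery will be fitted exponentially across intervals in cells with measurable depression.

**Comparisons.** Ratios will be displayed against resting rate. The main test will compare genotypes below 20 Hz, accounting for clustering by mouse, and a secondary test will cover the remaining cells. We will also compare resting and driven rates, since a knockout that merely fires faster in silence would appear to depress less.

**Checkpoint.** The background was chosen on sparse evidence, and tonic depression remains an inference. Initial quiet controls should retain about 60% of baseline, with a recovery time constant near 200 ms. If they do not, we will review hearing, firing rates and recording quality before continuing. Any change of strain, age or anesthetic will require a pilot.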